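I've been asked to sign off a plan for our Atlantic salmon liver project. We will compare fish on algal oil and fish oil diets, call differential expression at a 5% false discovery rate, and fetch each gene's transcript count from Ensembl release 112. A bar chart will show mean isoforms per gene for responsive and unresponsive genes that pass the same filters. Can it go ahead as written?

The bars assume that a recorded number is free to rise as high as the thing it counts. Is it? Automated catalogues sometimes retain only so many items per entry. When they do, the largest value collects everything that belongs above it, and any average loses the excess.

For us, the catalogue is the annotation, and the loss would be the fraction of genes at the top multiplied by their average number of omitted isoforms. If a fifth of a set sat there, each missing three, its bar would be 0.6 too short. The richer set would usually lose more, so I could end up calling two different groups alike.

And salmon release 112 does have such an edge: its counts go no higher than ten. That is probably a processing limit, although the reason hasn't been established. I have to treat a ten as at least ten, so the plan needs changing.

I'll tabulate the whole unfiltered annotation first, then give each set's share of tens beside the chart. Those genes stay in the differential expression analysis but come out of both bars. This lowers the means again and isn't known to reduce bias, so the caption must say "genes with fewer than ten transcripts". For the comparison, I'll run an expression-stratified permutation Wilcoxon test with the tens omitted, repeat it with them sharing the top rank, and report any disagreement.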